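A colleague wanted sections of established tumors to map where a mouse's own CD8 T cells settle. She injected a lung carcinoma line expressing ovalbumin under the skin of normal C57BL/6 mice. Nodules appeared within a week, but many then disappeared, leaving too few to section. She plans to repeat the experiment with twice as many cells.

Extra cells still face the early CD8 attack that probably cleared these grafts. She should pilot one intraperitoneal injection of 200 µg depleting anti-CD8 at inoculation against an isotype control, since the evidence comes from one model. This can let every graft establish. Antigen persists as the antibody fades, and by about three weeks she can expect abundant endogenous CD8 cells bearing exhaustion markers.

Any later immunotherapy experiment needs undepleted treated controls and CD103 staining. Briefly blocking the implantation response can prevent cures by radiation plus anti-CTLA4, though starting that combination three weeks after depletion is untested.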